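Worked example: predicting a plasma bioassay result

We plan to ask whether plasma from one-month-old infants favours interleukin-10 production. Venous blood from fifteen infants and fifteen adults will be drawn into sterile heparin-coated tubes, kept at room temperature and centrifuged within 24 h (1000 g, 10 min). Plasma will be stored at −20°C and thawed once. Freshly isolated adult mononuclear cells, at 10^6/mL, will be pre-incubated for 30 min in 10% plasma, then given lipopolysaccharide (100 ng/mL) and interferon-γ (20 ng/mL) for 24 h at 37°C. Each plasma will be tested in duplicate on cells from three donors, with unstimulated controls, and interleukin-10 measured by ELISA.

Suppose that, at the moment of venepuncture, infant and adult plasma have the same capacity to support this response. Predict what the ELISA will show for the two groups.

We start with two sets of plasma that are equivalent in the vein, so any difference in the ELISA has to arise afterwards. Both meet the same responder cells and stimuli, which means we need a handling step that acts unequally on infant and adult blood.

The obvious candidate is the wait before centrifugation. Over 24 h, platelets and leukocytes can release mediators such as TGF-β, and labile factors can decay. Infant blood has more lymphocytes and often somewhat more platelets, so the drift need not be identical. But these cells are unstimulated, anticoagulated and at room temperature, much of the released TGF-β is latent, and the plasma is then diluted tenfold. To separate the groups, the difference between their drifts would have to alter a strongly driven response by more than the spread among individuals. That is unlikely with comparable handling, although routinely holding one group overnight while spinning the other promptly would make it more plausible. We should keep the delays similar.

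We might also wonder whether small infant draws leave more heparin per millilitre, changing how lipopolysaccharide is presented to monocytes. At 100 ng/mL, though, lipopolysaccharide is near the top of its dose response, so modest changes in delivery should matter little. Any interleukin-10 carried in with the plasma should amount to a few pg/mL at most after dilution, and would show in the unstimulated wells.

We therefore predict similar interleukin-10 concentrations with infant and adult plasma. Unstimulated wells should be near the detection limit, and stimulated wells should rise to overlapping levels, perhaps a few hundred pg/mL as a rough estimate, since interferon-γ restrains this cytokine. The three cell donors may differ substantially, but within each donor the infant-to-adult ratio should be close to one.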